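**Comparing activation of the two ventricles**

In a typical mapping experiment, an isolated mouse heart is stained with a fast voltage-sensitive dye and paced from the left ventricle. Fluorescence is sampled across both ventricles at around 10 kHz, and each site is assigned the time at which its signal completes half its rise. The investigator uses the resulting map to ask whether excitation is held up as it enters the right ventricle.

Each optical trace sums light from some depth of tissue, which over the thin right wall probably includes septum. Later activation there would explain the slow second phase often seen on these upstrokes. This phase enlarges the amplitude and delays the halfway point by roughly 2 ms, enough to create an entire apparent entry delay.

Inspect upstroke shapes before interpreting the map, then retime all sites at the smoothed derivative's peak on the initial fast rise. This approximately halves the error. These magnitudes are provisional, so report both timings and test any remaining lag with electrodes.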